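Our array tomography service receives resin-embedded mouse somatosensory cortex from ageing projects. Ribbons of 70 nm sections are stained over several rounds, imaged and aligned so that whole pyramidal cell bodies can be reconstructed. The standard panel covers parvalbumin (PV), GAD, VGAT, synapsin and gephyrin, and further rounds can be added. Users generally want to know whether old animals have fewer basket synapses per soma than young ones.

1. Add GABA-A receptor α1 to the panel. About a fifth to a third of somatic inhibitory synapses show no gephyrin, so requiring it undercounts them and favours large ones.
2. Hide gephyrin and mark every PV bouton touching the soma. Try several size cutoffs, because strict ones preferentially remove gephyrin-negative boutons.
3. Require GAD, VGAT and synapsin together on at least two consecutive sections, which rejects stray specks.
4. Require α1 between bouton and soma on at least one section, since a touching bouton may serve a neighbour.
5. Reveal gephyrin and inspect every section through each contact, because small clusters are easily missed. Record it as detected or undetected.
6. Report appositions, confirmed synapses and the gephyrin-positive fraction per cell and animal. Otherwise, an age-related fall in gephyrin could pass for synapse loss. The fraction varies too much for a fixed correction.
7. Confirm strong gephyrin on nearby dendrites, and examine some negative contacts by serial electron microscopy. The evidence is limited and differs between labs, so each age needs checking.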